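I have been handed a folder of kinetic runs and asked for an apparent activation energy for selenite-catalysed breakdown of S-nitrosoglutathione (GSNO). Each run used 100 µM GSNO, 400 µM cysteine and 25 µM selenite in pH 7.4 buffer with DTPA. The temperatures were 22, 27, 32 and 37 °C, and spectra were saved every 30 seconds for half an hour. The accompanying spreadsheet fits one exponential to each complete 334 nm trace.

My Arrhenius slope depends on those rate constants describing GSNO loss, so I need to see the curves first. With this much selenite, GSNO may be exhausted within minutes, before secondary products lift the signal onto a plateau. The spreadsheet would treat that plateau as leftover substrate and distort the rate, perhaps differently at each temperature. Subtracting A500 will not cure that.

I will plot A = A334 − A500 and cut each run at its own minimum. I will note that time and calculate (A_start − A_min)/A_start, which is a lower bound on extent wherever the trace turns upward. The spectra should tell me whether the 334 nm band is gone, and raw A480 should show when products emerge.

Then I will fit c + a·exp(−bt) to each decline, plot ln b against 1/T in kelvin, and multiply the slope by −R.

I cannot assume the phases separate cleanly at every temperature. I will refit with earlier cutoffs, and if b shifts appreciably, I will request runs at 0.5–3 µM selenite.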